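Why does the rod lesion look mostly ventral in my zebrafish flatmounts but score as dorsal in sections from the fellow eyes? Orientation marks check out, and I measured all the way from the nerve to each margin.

My best bet is that you're splitting the sections at the nerve, which lies ventral of centre in zebrafish. Light can damage rods in a narrow band that is dorsal to the nerve yet mostly in the ventral half. Measuring to each margin still scores that as dorsal.

Trace the whole retinal arc, divide it at half its length and measure the lesion on each side, using a fixed border such as 50% loss of rod signal. Use the same midpoint in flatmounts. If much of the damage lies between nerve and midpoint, that explains it. Otherwise:

1. The ventral flatmount loss may be a preparation artefact. Peeling off the RPE can take rod outer segments with it, while retained pigment hides them. Normal rod nuclear density in a confocal DAPI stack means the cells survived. Dark-adapt for a couple of hours before dissection, or leave the RPE on and bleach it.

2. Dorsal damage may be masked. Rhodopsin-positive debris can stay bright after rods die, so score the nuclei beneath it.

3. The baseline may skew your scoring. Rod density varies across healthy retina, so express both measurements relative to the same position in undamaged controls.

4. The sections may miss a ventronasal or ventrotemporal patch. Draw their plane on your flatmount and score only that strip.

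Dorsal and ventral DAPI stacks test the first two together. If the disagreement persists, cryosection an imaged flatmount to separate a method difference from a real difference between eyes.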